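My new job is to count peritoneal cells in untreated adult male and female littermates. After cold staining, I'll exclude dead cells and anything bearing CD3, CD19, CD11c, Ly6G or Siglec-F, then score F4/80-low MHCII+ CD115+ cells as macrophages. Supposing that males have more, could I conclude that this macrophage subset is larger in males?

Differences in age or background would be the usual objection, but these are littermates.

I am relying on one positive marker for lineage, which goes wrong when another population shares it. In breast tumours, for instance, T cells that a blood-based rule calls conventional can resemble regulatory cells. The peritoneal version is that CD115+ CD11c+ cells mix macrophages with apparent dendritic cells, and need intracellular RELMα to divide them.

But that error requires the mixed cells to reach my gate, and my exclusion list contains CD11c. They are gone before I look at CD115. What remains is the CD115+ CD11c− population, which counts as macrophages whatever its RELMα level.

So I'll run the surface panel as written and compare counts, using each mouse as one observation. If males clearly have more, I can report a larger CD11c− F4/80-low macrophage subset in males.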